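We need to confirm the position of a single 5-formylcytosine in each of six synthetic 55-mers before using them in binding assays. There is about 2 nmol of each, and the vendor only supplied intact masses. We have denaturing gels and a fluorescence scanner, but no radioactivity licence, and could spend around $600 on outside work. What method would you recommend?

I'd use hot piperidine cleavage and read the products on a sequencing gel. Piperidine cuts preferentially at 5fC, so a G+A ladder from the same oligo gives you the position to one base.

Try this on one oligo first:

- Label about 50 pmol at the 3' end with terminal transferase and fluorescein-ddUTP, then desalt. Skip this if it already has a suitable end label, but avoid Cy5, which tolerates hot base poorly.
- Heat 10 pmol in 100 µL of fresh 1 M piperidine at 90 °C for 30 minutes, using a screw-cap tube in the hood.
- For the ladder, treat another 10 pmol with about 60% formic acid for 5 minutes at room temperature, ethanol precipitate with glycogen, and cleave with piperidine as above.
- Dry both, then dry twice more from water, because residual piperidine smears bands.
- Run 1 to 2 pmol per lane on a long 15 to 20% urea gel beside untreated oligo. Keep tracking dyes in a spare lane so they don't mask bands.

Expect one dominant new band over faint cleavage at Gs. The modified nucleoside is destroyed, so 5fC at position 20 gives a labelled fragment of 35 nucleotides plus the added ddU. Partial cleavage is normal and doesn't imply incomplete modification. To confirm the band comes from 5fC, pretreat an aliquot with fresh sodium borohydride, which should suppress it.

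There are two good alternatives:

- If you'd rather skip labelling, or a position is ambiguous, cleave 200 pmol, desalt it and send it for LC-MS. The fragment masses locate the site, allowing for phosphates at the cut ends. Your $600 may cover all six at an academic core, but get a quote.
- If cleavage is weak, anneal the complement and use thymine DNA glycosylase followed by hot NaOH, which also cuts at 5caC.

Don't spend the money on ordinary Sanger sequencing, which reads 5fC as C.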